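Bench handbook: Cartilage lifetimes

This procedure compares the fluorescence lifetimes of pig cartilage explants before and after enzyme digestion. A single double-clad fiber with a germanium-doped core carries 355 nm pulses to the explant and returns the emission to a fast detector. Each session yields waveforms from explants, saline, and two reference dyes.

1. Launch into the inner cladding, avoiding the core. The fiber's own fluorescence then comes mostly from its entrance, as an early flash. Filters cannot remove it because it shares cartilage's emission bands.
2. Use about 1.6 m of fiber. The round trip adds about 10 ns per meter, letting the flash fade before cartilage emission returns.
3. Overlay saline and explant traces to identify the later, sample-only pulse. Do this for every probe, since the separation has had little testing across instruments.
4. Gate from the valley before that pulse through five to seven lifetimes. This matters most, because including the flash can shorten the result by nanoseconds.
5. Subtract the constant baseline and compute τ = ΣtI(t)/ΣI(t) − t₀ from the gated signal I(t). To remove instrument delay, set each channel's t₀ so that one dye gives its known lifetime.
6. Verify an unsaturated flash, a flat gated blank, distance-independent lifetimes, and the second dye's value, to catch residual bias.
7. If the blank still decays, lengthen the fiber or subtract the blank. Avoid fluorescent tip adhesive, whose light arrives with the sample's.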